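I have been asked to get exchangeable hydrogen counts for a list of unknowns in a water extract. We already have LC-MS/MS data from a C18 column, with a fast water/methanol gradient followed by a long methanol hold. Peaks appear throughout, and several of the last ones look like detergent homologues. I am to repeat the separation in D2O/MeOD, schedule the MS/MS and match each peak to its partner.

These data come from two separate runs in which labile hydrogens exchange with the eluent, so changing the label also changes the mobile phase. Gradient peaks usually move only a few tenths of a minute, and I can start those at ±0.4 min.

That window could miss my detergents entirely. Surfactants with a polar head and a long apolar tail that normally elute in the hold can arrive up to about 10 min earlier, bunched into sharper peaks. I will acquire every late target from two minutes before the gradient ends until past its normal time, since some will stay put. I will look first in the three minutes after the gradient.

For n hydrogens on O, N or S, my inclusion list needs the normal m/z plus (n+1) × 1.00628 for [M+D]⁺, or plus (n−1) × 1.00628 for [M−D]⁻. Pairs must agree in accurate mass, fragments and homologue movement.

The evidence comes from one laboratory and column type, so I will run late surfactant standards in both eluents before narrowing anything.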